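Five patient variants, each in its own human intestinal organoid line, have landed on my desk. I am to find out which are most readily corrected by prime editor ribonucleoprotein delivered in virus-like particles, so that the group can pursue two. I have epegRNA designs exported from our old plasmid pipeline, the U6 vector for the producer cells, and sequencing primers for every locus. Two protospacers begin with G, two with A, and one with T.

A quick ranking with these designs could label three variants hard to correct when the fault lies in their guides. Plasmid pipelines commonly stick a G onto spacers starting with A or T. Ongoing expression often forgives that, but particles bring a limited supply that soon decays, and the overhang likely weakens guide loading. A loss of roughly three- to fivefold is possible, easily enough to reorder my shortlist.

So I will first count the spacer bases as they would be transcribed, including anything from the vector. The two that naturally start with G stay as native 20-mers. For each of the others, I want the unaltered 20-mer and a second design consisting of G plus positions 2–20.

I cannot assume which will win, because experience is limited to a handful of sites in cultured cells. I will package both beside the 21-base version, dose replicate cultures across matched particle amounts, and harvest around day three. Then I will rank variants below saturation, using correct reads without indels divided by total aligned reads.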